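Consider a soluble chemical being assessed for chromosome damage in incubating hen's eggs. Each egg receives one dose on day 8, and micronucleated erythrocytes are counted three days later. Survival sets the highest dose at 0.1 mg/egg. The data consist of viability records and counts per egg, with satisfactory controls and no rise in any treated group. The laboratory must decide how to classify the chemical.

A raised count requires a dose large enough to induce micronuclei yet small enough to leave living embryos. Call the lowest detectably effective dose E and the highest tolerated dose T. Detection is possible only if T reaches E. Flat counts therefore fit both an inactive chemical and a genotoxin whose T is too low. The second reading deserves attention whenever T is below about 1 mg/egg.

To separate them, raise T. Embryos dosed on day 9 can tolerate roughly twofold to tenfold more. Dosing on each of days 8, 9 and 10 can increase the cumulative amount, but is not known to improve detection. The procedure follows.

1. Measure T again after a single day-9 application to the inner shell membrane. Search beyond ten times the old limit, here past 1 mg/egg, as solubility allows. Require at least 40% viability and never exceed 100 mg/egg. This step is decisive, because extra tolerance helps only if the dose rises.
2. Run three or more doses up to the new T alongside solvent and positive controls. Since deaths reduce numbers, allow up to 18 eggs at toxic doses.
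3. Collect blood on day 11 as before, and read 1,000 erythrocytes per egg from six viable eggs per group.
4. Because the variance of counts grows with their mean, convert each count x to √x + √(x+1), then average.
5. Compare each control with its own history. The solvent must be at or below mean + 2 standard deviations (SD), and the positive control at or above mean − 2 SD.
6. Flag a treated mean above the historical solvent mean + 4 SD, or a significant one-sided umbrella Williams test (P < 0.05). Confirm that the rise exceeds the historical range and either follows dose or repeats.

The premise that T rises is unexplained and rests on little evidence. Step 1 checks it for the chemical at hand.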